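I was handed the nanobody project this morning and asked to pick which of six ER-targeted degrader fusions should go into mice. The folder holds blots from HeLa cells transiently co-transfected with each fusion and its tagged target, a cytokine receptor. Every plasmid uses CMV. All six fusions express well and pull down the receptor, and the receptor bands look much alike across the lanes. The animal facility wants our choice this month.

An overproduced substrate can stay stable even with plenty of degrader bound, probably because the cell's own ER disposal machinery is full. So these lanes may conceal real differences, and I can't choose from them yet. More nanobody wouldn't add capacity. I'll put the receptor under the weaker SFFV U3 promoter and lower its dose, keeping total DNA fixed, until the fraction surviving levels off at a measurable signal. That also tests my explanation, which is only an inference. Once the receptor level is settled, I'll titrate the fusions and rank them.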